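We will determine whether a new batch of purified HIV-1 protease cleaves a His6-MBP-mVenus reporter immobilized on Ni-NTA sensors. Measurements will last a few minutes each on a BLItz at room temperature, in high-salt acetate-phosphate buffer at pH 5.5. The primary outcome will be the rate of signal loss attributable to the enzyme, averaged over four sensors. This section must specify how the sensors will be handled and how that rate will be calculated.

A hasty analysis would subtract the first wash's slope and understate cleavage. With these substrates, signal falls moderately during a first wash in a tube, then stops falling during a second wash in a drop, so the first slope overestimates drift during the reaction.

Every sensor will therefore follow the whole sequence at 2200 rpm. We will load 14 µM substrate for 60 seconds in a 4 µL drop, wash for 60 seconds in a 250 µL tube, wash for 30 seconds in a 4 µL drop of reaction buffer, and measure proteolysis in a 4 µL drop. We will keep both washes, since the flattening could reflect either the drop itself or the earlier removal of loosely bound protein.

A buffer blank and fully inhibited protease will undergo identical handling. If the inhibitor brings in DMSO, all runs will contain that amount and include an extra wash with matching DMSO.

Slopes will be compared over the same reaction interval, excluding transfer jumps. We will report a fall as cleavage when both controls stay nearly flat.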